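A neuroscientist would naturally assume that alternating light-on and light-off trials makes a silencing experiment safe. Yet strongly silencing inhibitory neurons can leave mouse cortex persistently disturbed, possibly concealing their normal contribution in every later trial. The general difficulty is that a treatment can spoil the system under test, and repetition then measures the spoiled system more precisely.

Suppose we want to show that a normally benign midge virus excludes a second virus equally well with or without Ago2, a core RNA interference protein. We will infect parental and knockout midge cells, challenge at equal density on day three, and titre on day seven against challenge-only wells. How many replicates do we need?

Here, too, a sustained exposure may alter the preparation itself. The first infection stands where the light stood, and the undefended cells are our cortex. If they deteriorate, low titres could hide a loss of real exclusion, and replication would tighten the interval around a false answer.

This needs testing in midges. We do know that a normally harmless insect-specific flavivirus can severely injure mosquito cells deficient in RNA interference, probably simulating exclusion even when cell numbers and challenge-only titres agree.

Before choosing a sample size, then, run both lines to day seven with only the first virus. Examine them and measure MTT signal as a percentage of each line's mock. If they stay comparably healthy, calculate replicates from the variance of log titres. Otherwise, no number of replicates will establish that Ago2 is dispensable.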